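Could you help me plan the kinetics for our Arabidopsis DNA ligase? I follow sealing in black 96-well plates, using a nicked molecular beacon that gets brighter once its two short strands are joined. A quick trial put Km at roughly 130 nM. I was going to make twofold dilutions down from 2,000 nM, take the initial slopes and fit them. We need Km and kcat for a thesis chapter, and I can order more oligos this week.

Change the concentration range first. A beacon can stop reporting faithfully before the ligase saturates. Its fluorescence rises late, so apparent rates fall as you add substrate. Fitting those points should pull Km and Vmax down, while adding an inhibition term can give you a meaningless Ki.

1. Run 10, 25, 45, 70, 100, 140, 180 and 225 nM in triplicate, with saturating ATP and about 1 nM ligase. Use less enzyme if the lowest wells deplete too quickly.

2. Add diagnostic wells at 300, 600 and 1,200 nM. Trouble may begin around 300 nM, but that figure rests on little evidence and the cause is unproven, so locate your own limit.

3. Calibrate with dilutions of nicked and sealed beacon. For the sealed version, order one continuous strand to replace the two short ones. Your conversion factor is the sealed slope minus the nicked slope, since nicked beacon also fluoresces. Standards cannot be assumed to correct a delay.

4. Examine the raw traces. Set your cutoff safely below any concentration showing a lag or a falling rate.

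5. Check any downturn with an end-labelled, quencher-free substrate across the full range under matching conditions. Stop the reactions early and run a urea gel. Compare fraction ligated multiplied by substrate concentration, because the fraction alone drops with normal saturation. Consider inhibition only if gel rates fall too. Higher beacon wells that show no lag and agree with the gel can be kept.

6. Divide the valid initial slopes by the conversion factor, fit v = Vmax[S]/(Km + [S]), and calculate kcat = Vmax/[E]. Report what you excluded and why.

Expect modest precision, since even twice Km gives only two-thirds of Vmax. Refit without the highest retained concentration to check stability. If Km turns out to approach or exceed your ceiling, switch to gel time courses.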